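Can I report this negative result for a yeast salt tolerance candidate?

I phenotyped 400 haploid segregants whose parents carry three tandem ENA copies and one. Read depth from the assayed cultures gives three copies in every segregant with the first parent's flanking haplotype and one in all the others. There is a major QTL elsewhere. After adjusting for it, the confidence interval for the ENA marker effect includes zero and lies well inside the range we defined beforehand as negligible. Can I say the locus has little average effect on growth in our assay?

Yes, your ordinary scan supports that statement.

A negative result at a tandem array can mislead when the array gains or loses copies while the neighboring markers stay the same. The markers then identify the parent of origin but say little about dosage, and copy loss pulls their effect toward zero. In that case you would need to test each offspring's measured copy number directly, within each genotype at the major QTL.

Your read depths show that this did not happen. In the very cultures you assayed, the haplotype classes carry three copies and one, just as the parents do. The fraction of the parental contrast retained is (3 − 1)/(3 − 1) = 1. Replacing the marker with copy number would merely rescale the same predictor and give the same test.

Go ahead and report the adjusted marker effect, its confidence interval and your preset threshold, with a sentence saying that offspring counts matched parental counts. Keep your wording about the average effect in this cross under these assay conditions.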